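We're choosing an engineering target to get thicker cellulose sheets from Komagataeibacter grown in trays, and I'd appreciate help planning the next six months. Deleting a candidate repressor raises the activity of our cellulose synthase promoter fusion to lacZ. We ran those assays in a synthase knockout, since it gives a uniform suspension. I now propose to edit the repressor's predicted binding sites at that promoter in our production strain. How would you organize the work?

First establish that the repressor matters at this promoter in cells that make cellulose. Removing a biosynthetic enzyme can change a regulator's effect on the same locus, so having the knockout in both strains does not guarantee a transferable result. You could spend six months relieving repression that scarcely exists in your trays. There is little published evidence on how often this happens, so test it in your own strain.

1. Assemble the production parent, its repressor deletion, its synthase deletion and the double deletion, all with the same fusion. The two cellulose producers will decide whether editing goes ahead.

2. Grow independent replicates of all four at once under static tray conditions, because agitation may change the response.

3. Harvest sheet and liquid together, homogenize, and see whether duplicate samples match. This is a sensible precaution that you will need to verify, as trapped cells can skew the readings. For uniform suspensions, use Miller units = 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If fragments remain, as is likely with cellulose, lyse thoroughly and express every strain's activity per total protein in the assayed lysate.

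4. Work out the fold change and absolute gain from deleting the repressor in each background. Compare the fold changes through the interaction term of a two-way ANOVA on log activity.

5. If both backgrounds show a similar, useful gain, proceed. You can reasonably use the knockout for reporter work under these conditions, while confirming sheet yield in producers. If the gain occurs only without synthase, remake the strains to exclude stray mutations. Should it recur, record it as background dependent. It would not justify editing this promoter.

6. If the producers respond weakly but the repressor deletion still changes the sheet, investigate other matrix polysaccharides with their own knockouts and reporters. A sheet's dependence on cellulose does not show that the repressor acts through cellulose transcription.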